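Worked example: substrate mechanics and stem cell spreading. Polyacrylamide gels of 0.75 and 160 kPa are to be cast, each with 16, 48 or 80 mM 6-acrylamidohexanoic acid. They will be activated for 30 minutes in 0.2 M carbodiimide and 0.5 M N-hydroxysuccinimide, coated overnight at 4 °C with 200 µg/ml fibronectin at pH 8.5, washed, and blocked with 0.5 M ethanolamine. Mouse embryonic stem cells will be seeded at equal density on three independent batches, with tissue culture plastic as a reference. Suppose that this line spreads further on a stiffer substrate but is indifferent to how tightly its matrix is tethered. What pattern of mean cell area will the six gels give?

Polyacrylamide resists protein adsorption, so cells can grip it only through matrix that has been chemically attached. Its stiffness is set by the acrylamide and crosslinker content, while 6-acrylamidohexanoic acid adds carboxyl groups on short side chains. Carbodiimide and N-hydroxysuccinimide turn these into active esters, which form amide bonds with lysines on fibronectin, and ethanolamine caps those left over. More of the acid therefore means more attachment points per fibronectin molecule and tighter tethering.

Could the gels also capture different amounts of fibronectin, so that cells respond to the coating instead of the mechanics? That would require some gels to be short of anchors or protein. As a rough estimate, even 16 mM provides 100,000 carboxyl groups per square micrometre in the top 10 nm of gel, whereas a fibronectin monolayer contains only a few thousand molecules in that area. Anchors remain ample after allowing for swelling and incomplete activation. An overnight coating at 200 µg/ml also supplies protein in large excess, and spreading levels off well below full coverage. All six surfaces should thus offer enough fibronectin, and modest differences in loading will not rival a roughly 200-fold difference in stiffness.

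The six means will fall into two groups. On the three 0.75 kPa gels, cells will be small and rounded, with similar areas at 16, 48 and 80 mM. On the three 160 kPa gels, they will be flatter and clearly larger, again with similar areas at all three concentrations, and probably close to those on plastic.

Plotted against anchor concentration, mean cell area gives two roughly horizontal lines, with the stiff line above the soft one. Across the three batches, expect an effect of stiffness, with no appreciable effect of anchor concentration and no interaction.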